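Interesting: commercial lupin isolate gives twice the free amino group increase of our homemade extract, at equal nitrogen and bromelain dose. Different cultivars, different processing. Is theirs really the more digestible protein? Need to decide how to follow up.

Not necessarily. You've shown that bromelain cleaves their preparation more readily, most likely because commercial processing has denatured it. Your extract may also retain salts and other small solutes that could suppress hydrolysis. Cultivar is confounded with processing, and bromelain is a poor stand-in for gut enzymes.

I'd first heat portions of both at 90 °C for 10 minutes, cool them, and digest alongside unheated portions in triplicate at the same controlled pH. Include enzyme-only and substrate-only blanks, and sample at 0, 30, 60 and 180 minutes. If heating closes the gap, folding or a heat-labile inhibitor is the likely explanation. Otherwise, dialyse some extract cold against water, rematch nitrogen and digest it beside untreated extract. Also compare solubility and TCA-soluble nitrogen, since non-protein nitrogen could mean your extract supplies less substrate.

If you mean nutritional digestibility, run both through INFOGEST digestion with a casein reference. To test cultivar, extract both seed lots by your own method.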